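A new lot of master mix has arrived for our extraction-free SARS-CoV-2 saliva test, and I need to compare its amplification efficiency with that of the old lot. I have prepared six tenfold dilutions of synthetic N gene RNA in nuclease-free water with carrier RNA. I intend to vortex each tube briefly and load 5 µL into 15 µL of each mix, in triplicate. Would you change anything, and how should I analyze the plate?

Keep the vortexing. It can cause trouble in tubes of heated, unextracted saliva, where stirred-up particulates may inhibit the reaction and hide a positive. Those tubes are left for at least five minutes and sampled from the top. Your dilutions contain only synthetic RNA, carrier and water, so they have no such particulates and gain nothing from standing. Thorough mixing is what makes a dilution series accurate.

Vortex and briefly spin each tube, and use fresh tips for every transfer. Run both lots on one plate from the same dilutions, with no-template controls for each. Plot Ct against log10 copies per reaction and fit a line for each lot. Efficiency is 10^(−1/slope) − 1, and a slope near −3.32 corresponds to 100%. Compare the efficiencies, the Ct values at matching inputs, and detection at the lowest input against your usual acceptance limits.

This answers your efficiency question. For actual saliva, reports on settling are mixed, so check it separately with your reagents by running spiked specimens both ways.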